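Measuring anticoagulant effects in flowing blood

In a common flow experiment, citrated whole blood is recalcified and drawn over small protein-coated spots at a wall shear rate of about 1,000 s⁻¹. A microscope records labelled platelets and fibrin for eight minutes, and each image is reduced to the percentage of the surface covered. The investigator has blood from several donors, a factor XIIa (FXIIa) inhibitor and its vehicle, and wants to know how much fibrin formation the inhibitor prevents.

Make collagen with immobilised tissue factor (TF) the primary test surface. Omitting TF seems sensible, because TF can start coagulation without FXIIa. However, collagen alone yields so little fibrin in eight minutes that even a good inhibitor has little to remove. With TF, fibrin is plentiful and can remain partly FXIIa-dependent, so blocking FXIIa can remove more in absolute terms. Inhibition there does not by itself indicate an off-target effect.

1. Coat paired 2 µL spots of fibrillar collagen I at 50 µg/mL. After an hour, rinse, overlay the downstream spot with about 500 pM TF, and block.
2. Titrate TF using vehicle and the reference FXIIa blocker, corn trypsin inhibitor (CTI). More TF brings fibrin earlier. Aim for vehicle fibrin accumulating mainly between four and eight minutes.
3. For each donor, prepare vehicle, test inhibitor, CTI (40 µg/mL, added at collection), inactivated factor VIIa (1 µM), and both reference blockers together.
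4. Just before the chamber, mix ten parts blood with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂.
5. Image every two minutes, setting the fibrin threshold above the signal from platelet-bound fibrinogen. Record time to first fibrin.
6. For each donor and surface, calculate Δ = vehicle coverage − inhibited coverage. Compare surfaces using Δ(with TF) − Δ(without TF). Report baselines, and avoid percentage inhibition when vehicle coverage is near background.
7. Confirm that TF accelerates fibrin formation, inactivated factor VIIa suppresses it, and the combined blockers outperform either alone.

The evidence is limited and laboratories report mixed results, so verify that CTI reduces fibrin on your own TF spots. If it does nothing, adjust TF before judging the inhibitor. Do not assume the same behaviour with venous shear, soluble TF, higher TF densities or static plasma assays.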